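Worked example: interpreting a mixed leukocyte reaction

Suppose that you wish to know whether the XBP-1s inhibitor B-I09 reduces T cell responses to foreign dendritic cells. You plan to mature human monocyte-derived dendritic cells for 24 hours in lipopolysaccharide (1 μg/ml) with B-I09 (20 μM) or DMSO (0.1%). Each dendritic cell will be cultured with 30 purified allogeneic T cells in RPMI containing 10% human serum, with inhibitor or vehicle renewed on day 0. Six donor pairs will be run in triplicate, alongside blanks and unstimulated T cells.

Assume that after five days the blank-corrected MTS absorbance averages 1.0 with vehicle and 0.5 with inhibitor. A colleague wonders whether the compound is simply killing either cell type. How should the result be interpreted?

MTS was developed largely on cell lines, where dye reduction tracks viable cell number. Primary T cells fit that assumption only approximately, since activated blasts reduce much more dye than resting cells. Here, however, enlargement and division both belong to the response of interest. Dendritic cells, at one per 30 T cells, should contribute too little signal to explain a halving directly.

Killing could also lower the signal, but it would require substantial loss of responders or stimulators. Dependence on XBP-1s for survival is most marked in heavily secretory cells and certain tumours, and is much less expected in these cultures. Off-target toxicity at 20 μM remains possible, although the concentration alone is weak grounds for assuming it, particularly in 10% serum. MTS cannot settle the point, so viable counts of treated dendritic cells and of T cells cultured with the compound are the appropriate check.

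The likeliest reading is that B-I09 suppresses the allogeneic response, with killing a less likely explanation pending those counts. The total signal falls by 50%, and the stimulated component falls somewhat more once the unstimulated baseline is subtracted. Because both cell types encounter the inhibitor, the result does not identify which one it acts on.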